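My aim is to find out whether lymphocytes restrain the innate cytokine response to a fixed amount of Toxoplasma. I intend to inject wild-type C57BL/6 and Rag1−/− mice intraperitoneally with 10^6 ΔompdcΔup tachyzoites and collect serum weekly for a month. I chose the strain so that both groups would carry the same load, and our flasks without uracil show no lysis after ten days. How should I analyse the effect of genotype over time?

Measure how little uracil lets your stock divide, side by side with cps1-1, before you build an analysis on equal loads. Intact monolayers argue against reversion, but they cannot tell you what happens when a little uracil is available. Your strain needs only about 1 µM to begin replicating. The threshold for cps1-1, reportedly tolerated by Rag1−/− mice, is nearer 30 µM.

With your design, expect the load to fall in wild-type animals while climbing about tenfold in the knockouts, which are likely to die within three weeks. Genotype would be confounded with burden, and your late samples would be missing.

For the comparison, filter freshly egressed tachyzoites and wash them twice. Let them invade fibroblasts for one hour in uracil-free medium at a multiplicity of 0.1, and rinse. Feed duplicate cultures with zero uracil or a doubling series from 0.25 to 512 µM. After 32 hours, score parasite numbers in 50 randomly chosen vacuoles per culture. Complete three independent runs and graph the means against concentration. Read off the first rise above the zero control and the plateau, widening the range if either is missed.

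An onset in the low micromolar range, or much below the reference, means you should assume replication in vivo and use the more stringent strain. No threshold has been validated as safe, and the role of tissue uracil is still an inference.

Then run a pilot of four weeks or more in both genotypes at the intended dose, with humane endpoints. Follow free parasites and infected cells through day 12, because the first few days can look reassuring. Express growth as log2(recovered/inoculated). Reculture the parasites with and without uracil, since expansion with continued dependence points to rescue. Include serum IFN-γ, IL-12 and IL-10, as inflammation can apparently kill even at low burdens.

Fit your genotype-by-time model once you know whether the loads are comparable.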